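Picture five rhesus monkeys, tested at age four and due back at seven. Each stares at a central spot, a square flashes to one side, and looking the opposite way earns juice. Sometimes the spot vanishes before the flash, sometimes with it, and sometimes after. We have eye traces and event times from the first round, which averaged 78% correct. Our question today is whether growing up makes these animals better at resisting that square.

Suppose the score rises. Did they resist better, forget the rule less, or simply wait longer? The average cannot tell you.

So give every trial a processing time: saccade onset minus cue onset. The earliest movements are guesses. Around 100 ms, the cue captures gaze and accuracy sinks below chance. Later it climbs to a plateau.

You need those early movements, so keep them and encourage them. At both ages, train to stable performance, make fixation offset the go signal, and unpredictably delay some cues by 100 or 200 ms. Collect several thousand trials per animal, covering 0–300 ms.

Now plot accuracy against processing time in sliding 30 ms bins for each monkey and age, and fit a curve that can dip. Your main score is when it climbs through 75%. The dip below 50% measures capture. Only errors on that age's own plateau estimate lapses. Bootstrap trials for intervals.

Findings vary between laboratories, so check that your curves start near chance, dip and level off, and that your animals agree.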